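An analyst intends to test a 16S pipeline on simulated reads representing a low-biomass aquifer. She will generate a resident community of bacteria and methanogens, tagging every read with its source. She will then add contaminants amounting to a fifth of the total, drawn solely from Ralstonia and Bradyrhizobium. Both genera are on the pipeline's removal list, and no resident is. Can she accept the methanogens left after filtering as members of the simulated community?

Write the count of any variant as N = R + C, where R comes from the habitat and C is introduced. A list filter sets N to zero for listed genera and leaves it unchanged otherwise. An unlisted methanogen therefore emerges with R + C reads, even if R is zero.

With real subsurface extracts, C cannot be assumed to vanish, since methanogens are found in extraction blanks. That is why a real survey needs blanks made with matching reagent lots and archaea-detecting primers, compared with samples variant by variant.

Here the analyst sets C herself. It is positive only for two listed bacterial genera, and there is no physical handling through which other DNA could enter. For every methanogen, C = 0 and hence N = R, as the source tags let her verify. Removing the added fifth multiplies each remaining proportion by 1/0.8, or 1.25, which restores its share of the resident community.

She should run the filter, score its output against the tags as usual, and accept the surviving methanogens.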